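A marker is only known to be exclusive among the cells that someone has examined. Elsewhere, it may pick out strangers too.

Immunologists count innate lymphoid cells with a reporter of Rorc gene activity, excluding T cells by their surface receptor. But the far more numerous T cells carry the reporter too, and those displaying little receptor slip through and inflate the count.

Geneticists know BCMA as a gene of adult antibody-secreting cells. Yet when it drives Cre, an enzyme that permanently marks cells and their descendants, the whole mouse is labelled, probably because the gene fires briefly in the early embryo.

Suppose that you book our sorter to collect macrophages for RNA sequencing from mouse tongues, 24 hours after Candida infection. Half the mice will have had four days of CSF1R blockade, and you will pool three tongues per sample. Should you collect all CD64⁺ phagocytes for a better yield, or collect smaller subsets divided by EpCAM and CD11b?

CD64, like those reporters, would be vouching for identity among unfamiliar cells. The strangers here are Langerin⁺ dendritic cells, which are CD64-high in the tongue. Their transcripts would be credited to macrophages, and unequally between groups: for unknown reasons, short blockade largely removes them, while Langerin⁻ macrophage-like cells remain at roughly control numbers. A changed mixture would pass for changed gene expression.

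We recommend the subsets, whatever works in other organs. Digest with trypsin (1 mg/ml), collagenase IV (2.4 mg/ml) and DNase I for 45 minutes at 37°C, without a density gradient. Divide live CD45⁺CD11c⁺MHCII⁺ cells by CD11b and EpCAM, which substitutes for Langerin. Collect the two EpCAM⁻ subsets separately, using Ly6C and CCR2 to set recruited monocytes aside.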